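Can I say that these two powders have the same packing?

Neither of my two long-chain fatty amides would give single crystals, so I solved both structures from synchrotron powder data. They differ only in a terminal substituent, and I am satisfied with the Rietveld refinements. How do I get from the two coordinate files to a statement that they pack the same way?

As with single-crystal models, require a complete match in both XPac and Mercury. In XPac, use the shared backbone atoms and verify that the 3-D match takes in all molecules, since matching every second one can earn the same label. Then use Mercury's packing comparison, allowing molecular differences, with 20 to 30 molecules. Favour 30 for your chains, and make sure that the cluster crosses into another bilayer. The preset 15 can fit perfectly inside bilayers that stack differently. If either match is incomplete, report only the portion your structures share.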